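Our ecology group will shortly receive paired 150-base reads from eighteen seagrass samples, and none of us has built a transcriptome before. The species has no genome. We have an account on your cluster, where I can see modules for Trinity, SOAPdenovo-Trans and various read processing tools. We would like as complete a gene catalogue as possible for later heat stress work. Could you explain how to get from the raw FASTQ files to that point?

I would use Trinity to build one assembly from all eighteen samples. It usually recovers more complete genes than SOAPdenovo-Trans, whose main advantage is speed.

Check the reads with FastQC and MultiQC, then remove adapters and trim gently with fastp. Ask your sequencing provider whether the libraries are stranded. Most are, and need --SS_lib_type RF in Trinity.

List the trimmed files in a table for --samples_file and leave the default read normalisation on. Start with 24 to 32 cores, about 250 GB of memory and several days, using scratch storage because Trinity writes huge numbers of files. Try a small subset first. If memory runs out, assemble fewer samples covering every tissue and treatment, or ask for rnaSPAdes.

Expect several hundred thousand transcripts. Run BUSCO in transcriptome mode with the embryophyta set, hoping for around 85 to 90% complete or better, and check that at least 80% of reads map back with Bowtie2. High duplication mostly reflects isoforms.

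Predict proteins with TransDecoder and annotate them with eggNOG-mapper. Seagrasses carry many epiphytes, so use DIAMOND searches to remove algal, animal and microbial sequences. For expression work, quantify with Salmon and summarise by gene with tximport for DESeq2.

Your catalogue will contain only expressed genes, so if none of these samples was heat stressed, add a few that were.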